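Three antibodies mark one strong band on a protein blot, and a hurried reader declares the target found. Yet the real protein may be a fainter band below. Antibodies raised against overlapping regions probably share their mistaken attachments. In general, tests that recognise things in similar ways can repeat each other's errors.

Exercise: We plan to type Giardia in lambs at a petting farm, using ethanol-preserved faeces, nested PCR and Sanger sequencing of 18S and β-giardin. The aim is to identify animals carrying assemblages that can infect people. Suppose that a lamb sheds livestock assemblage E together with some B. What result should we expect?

Solution: Both readings depend on primers sampling a mixture fairly, so one kind of bias could distort both. The assays stand in for the antibodies, and B for the neglected faint band, although here the strong signal is genuine.

We might well see clean E twice, and wrongly clear the lamb. In cats and dogs both assays often miss B, probably through unequal amplification. For lambs, test that suspicion with known mixtures of E and B.

Matching sequences at these loci do not exclude zoonotic co-infection. Add glutamate dehydrogenase or an assemblage-specific PCR, checked on the same mixtures, and accept a reliable B from any assay. Keep lambs showing only E "undetermined" until assays able to reveal A and B have worked.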